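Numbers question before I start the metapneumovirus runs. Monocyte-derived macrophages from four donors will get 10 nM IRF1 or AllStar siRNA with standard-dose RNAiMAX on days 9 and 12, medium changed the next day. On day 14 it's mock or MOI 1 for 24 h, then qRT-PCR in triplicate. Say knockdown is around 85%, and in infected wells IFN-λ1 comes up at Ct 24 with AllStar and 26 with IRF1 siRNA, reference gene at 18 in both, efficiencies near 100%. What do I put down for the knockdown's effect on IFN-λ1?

The measured IFN-λ1 RNA comes from macrophages that remain in the well after two transfections and infection. Toxicity could remove cells or blunt their response, but both arms receive the same lipid and siRNA doses, with medium changes and two days between the last transfection and infection. Cell loss would also remove reference RNA along with the target and cancel on normalization. Toxicity would therefore have to be specific to the IRF1 siRNA and cut IFN-λ1 fourfold in surviving cells while leaving the reference unchanged. Nothing given suggests that.

The RNA then passes through extraction, reverse transcription and amplification. General losses affect both transcripts, and a reference Ct of 18 in both arms gives no sign of unequal recovery. Target Cts of 24 and 26 are comfortably measurable. A small efficiency error matters little, since 95% efficiency would give about 3.8-fold instead of fourfold.

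With AllStar, ΔCt is 24 − 18 = 6, and with IRF1 siRNA it is 26 − 18 = 8. The ΔΔCt is therefore 2, and relative expression is 2⁻² = 0.25. Mock wells establish that infection induces the transcript, but are not needed for this direct comparison of infected wells. The 85% knockdown is reported alongside the result and should not be used to scale it, because the response need not be proportional to the remaining IRF1.

The entry should read: “IRF1 siRNA reduced IFN-λ1 mRNA by approximately 75% (fourfold, to 0.25 of the AllStar control) at 24 hours after infection, with approximately 85% IRF1 knockdown.” For the final figure, technical triplicates are averaged, ΔΔCt is calculated within each donor, and the mean and interval across the four donors are converted to fold change.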